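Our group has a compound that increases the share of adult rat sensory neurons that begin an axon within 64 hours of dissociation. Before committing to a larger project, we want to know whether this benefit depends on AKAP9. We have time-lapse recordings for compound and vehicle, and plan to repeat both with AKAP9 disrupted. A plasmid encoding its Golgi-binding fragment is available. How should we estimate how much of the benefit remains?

To be counted as growing, a neuron must stay healthy and then initiate. In a simple model, the observed fraction is s × p, where s is the probability of staying healthy and p is initiation among healthy cells. If the compound leaves survival unchanged, its apparent benefit is s × (p with compound − p with vehicle).

Lowering s thus shrinks the benefit even when the compound works independently of AKAP9. The fragment does exactly this over long recordings, so it could create a false dependence. Dividing by survival is unreliable because the remaining cells may express little fragment. Save it for short assays at 24–36 hours.

Instead, nucleofect before plating with membrane GFP and BFP-marked Cas9, carrying either an AKAP9 guide or a non-targeting guide. Knockout takes effect in time for this assay. Split each between compound and vehicle, verify depletion by staining at 48 hours, and film hours 24–64.

For each rat, calculate p among viable, initially axonless, BFP-positive neurons. Subtract vehicle from compound for each guide, then compare those differences. With survival matched across all four groups, a smaller benefit after knockout supports dependence on AKAP9, although not specifically its Golgi pool.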